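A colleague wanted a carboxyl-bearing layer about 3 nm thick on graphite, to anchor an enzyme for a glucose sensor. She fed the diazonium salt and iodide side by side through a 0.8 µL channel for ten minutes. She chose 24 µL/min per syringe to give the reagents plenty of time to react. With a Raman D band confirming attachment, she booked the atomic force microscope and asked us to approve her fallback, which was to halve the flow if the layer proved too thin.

The fallback should change, because she may already be pumping too slowly. Dividing 0.8 µL by the combined 48 µL/min gives one second of residence. The reaction that releases aryl radicals also makes iodine, an extremely fast radical trap. Its buildup appears to explain why a short run at such a flow can yield only a monolayer. Counting on slower flow to add material can overestimate thickness two- to threefold.

She should try 120 µL/min per syringe, corresponding to 0.2 seconds, together with 60 and 240, for ten minutes each. That starting point comes from limited evidence in one geometry, so she needs to see thickness drop on both sides of her chosen setting with her own salt. She should compare scratch depths at matching channel positions, using microscope settings that resolve 1 nm. Her D band does not reveal multilayer thickness.

Once she has the best flow, she should leave it fixed and approach 3 nm by grafting longer. Growth slows greatly after the first layer, so this could take around two hours.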